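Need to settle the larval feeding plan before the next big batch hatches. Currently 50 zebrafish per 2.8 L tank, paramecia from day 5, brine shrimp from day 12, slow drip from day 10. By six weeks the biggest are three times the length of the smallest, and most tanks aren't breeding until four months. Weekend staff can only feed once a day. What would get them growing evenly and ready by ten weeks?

My best bet is that they're underfed early, and the first to manage brine shrimp then pull away. I'd switch to rotifers and thin the tanks sooner.

From day 5, keep each 50 larvae in about 500 mL to 1 L of static water at 28 °C and 3 to 5 ppt salinity, with a few hundred algae-fed rotifers per mL. The salt keeps rotifers alive, so one daily top-up covers weekends. Check ammonia during this stage. If you can't culture rotifers, keep paramecia constantly available and add a powdered diet under 100 µm twice daily.

Start the drip and freshly hatched brine shrimp around day 9 or 10, continuing rotifers until nearly every belly is orange. Then feed shrimp twice and dry food two or three times daily, increasing particle size and flow as they grow. At weekends, use an automatic feeder for dry food and make the single hand feed live shrimp.

At three to four weeks, sort by size into tanks of 20 to 25, then sort again to about 15 at six weeks. Keep the smaller fish too, since fast growers tend to be female.

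Spawning on Wednesdays puts day 5 on a Monday, giving new feeders a full working week. Aim for about 2 cm by eight weeks, and try crosses at ten.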